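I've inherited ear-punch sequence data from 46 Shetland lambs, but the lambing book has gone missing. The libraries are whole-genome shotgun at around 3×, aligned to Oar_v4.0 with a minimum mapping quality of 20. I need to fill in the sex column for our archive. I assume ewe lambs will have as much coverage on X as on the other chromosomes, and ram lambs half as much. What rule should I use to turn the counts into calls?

Let the lambs' own distribution set the rule, because this reference tends to put both sexes below your expectation. Ewes come out around 0.74 and rams around 0.42. The familiar human limits of 0.80 and 0.60 would therefore identify your ram lambs and leave most ewe lambs blank.

Work out reads divided by length for every chromosome, then form the 26 ratios of X to each autosome. Their average is called Rx. Its interval is Rx ± 1.96 × SD/√26, where SD is the standard deviation of those ratios.

Plot the 46 averages. Provided there are two distinct groups, find them with two-cluster k-means and draw two boundaries in the space between. A sensible start here is female if the whole interval exceeds 0.65, male if it is wholly under 0.50, and unknown otherwise.

Those boundaries have not been confirmed against recorded sexes, so add a few known ewes and rams, processed identically, if you can. Also check that the upper group averages about twice the lower.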